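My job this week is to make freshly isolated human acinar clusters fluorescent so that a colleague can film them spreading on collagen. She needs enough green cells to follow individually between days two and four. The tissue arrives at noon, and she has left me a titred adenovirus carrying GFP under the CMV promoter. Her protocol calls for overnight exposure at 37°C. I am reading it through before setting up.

Does warm exposure cost me anything here? It does when labelling relies on Amylase-Cre, because acinar cells lose that promoter's activity at 37°C, and a night with virus at 4°C preserves it during delivery. This vector drives GFP directly from CMV, though, and will keep expressing as the cells become duct-like. I therefore have no reason to chill them. I'll follow her protocol, transducing overnight at 37°C, washing in the morning and plating on collagen. On day two, I'll check fluorescence and viability before she starts filming.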